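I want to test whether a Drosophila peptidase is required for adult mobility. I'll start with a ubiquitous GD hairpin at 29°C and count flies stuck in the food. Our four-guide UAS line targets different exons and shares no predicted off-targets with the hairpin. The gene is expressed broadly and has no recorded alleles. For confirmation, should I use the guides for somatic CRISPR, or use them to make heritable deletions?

Most people would worry about both reagents hitting the same wrong gene, but their separate sequences and off-target lists make that unlikely.

What they do have in common is an endpoint reachable by many routes. A follow-up that can go wrong in the same direction as the original mostly adds confidence without adding much evidence. People mapping proteins on DNA meet this when two antibody-based surveys omit the same occupied sites, possibly because nearby machinery obstructs both.

Your hairpin and guides could injure flies differently and still leave identical vials. That is probably why the methods can both strand adults in the food when nulls walk normally. You could end up publishing a requirement that isn't there.

Make the deletions. Cross your guides to nos-GAL4 with UAS-Cas9 and screen a few dozen founders. Keep two independent alleles that remove essential coding sequence and shift the frame, checking that you haven't disturbed a surrounding gene. Score trans-heterozygotes at 29°C, inverting the vials before eclosion. If they are immobile, claim the requirement, preferably with rescue. If they aren't, express the hairpin in null and wild-type backgrounds. Compensation should shield the nulls, while flies that still get stuck show that the hairpin acts through something else. That verdict covers only the hairpin, so test the guides separately if you use them somatically.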